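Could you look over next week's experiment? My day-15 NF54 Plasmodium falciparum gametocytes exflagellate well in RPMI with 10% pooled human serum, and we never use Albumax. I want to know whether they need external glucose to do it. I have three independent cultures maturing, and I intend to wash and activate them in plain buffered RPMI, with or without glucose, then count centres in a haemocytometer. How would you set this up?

Put 0.1% human serum into all your wash and activation media. In plain RPMI, exflagellation swings from run to run even with abundant glucose, so you could not trust your positive control. Serum apparently provides something else the cells need. At 0.1%, you keep that benefit while introducing only about 5 µM glucose, a twentieth of the half-maximal requirement. Your usual 10% would bring about 500 µM, enough for a full response.

1. Mix 20 µL serum into 20 mL buffered, glucose-free RPMI. Split it and bring one portion to 2 g/L glucose.
2. Give each aliquot three washes at 37°C in its own medium. Keep them short and equal, as about 20 minutes without glucose substantially drains ATP.
3. Activate at room temperature in the same medium plus 100 µM xanthurenic acid.
4. Count centres at 20 minutes and divide by the count from that culture in glucose and 10% serum. Ignore males that merely round up, because deprived ones do that too.
5. Before trusting the comparison, run 10%, 2%, 0.5%, 0.1% and zero serum, with and without glucose, on all three cultures. One good serum-free run cannot show consistency. Adopt a level that always matches the control with glucose and yields nothing without it.
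6. Fix serum there, vary glucose from 0 to 0.1 g/L and fit a four-parameter dose-response curve.
7. Check that your background sits well below the rising part. It is roughly serum fraction × serum glucose + culture glucose × rⁿ, for n washes each leaving a fraction r. Three washes leaving a tenth each carry over about 11 µM.
8. Give one deprived aliquot glucose only at activation. Recovery argues against damage during washing.

The 0.1% figure rests on limited work with one strain, so repeat the calibration when your serum pool changes. Do not assume it supports longer culture or fertile gametes.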